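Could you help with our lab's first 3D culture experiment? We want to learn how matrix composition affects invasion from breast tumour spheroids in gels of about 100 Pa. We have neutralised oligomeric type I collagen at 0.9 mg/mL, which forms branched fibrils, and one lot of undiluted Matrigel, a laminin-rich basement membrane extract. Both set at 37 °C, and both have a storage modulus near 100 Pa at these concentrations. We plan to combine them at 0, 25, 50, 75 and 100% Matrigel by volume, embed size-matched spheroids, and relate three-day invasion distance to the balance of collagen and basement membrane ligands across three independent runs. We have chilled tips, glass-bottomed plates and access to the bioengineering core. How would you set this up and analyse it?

Your series assumes that mixing two 100 Pa gels gives another 100 Pa gel, so that is the place to start. Matrigel lot variation and starting spheroid size could also distort invasion, but your single lot and size matching deal with those.

Mixing by volume dilutes both networks. The midpoint contains 0.45 mg/mL collagen and half-strength Matrigel, and from general knowledge of these materials, each modulus scales roughly with concentration squared or more steeply. If their contributions simply added, you would get about 25 plus 25 Pa, half your target. At 75% Matrigel, collagen is only about 0.23 mg/mL and may barely form a connected network. Interactions between the components could offset this, so softening is a likely risk whose size I cannot calculate.

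Suppose, then, that invasion peaked in the middle. It would look like an optimal ligand balance, yet cells indifferent to those ligands could give the same curve in a softer, looser gel. Three runs would reproduce either effect equally well, and the matched endpoints could not separate them. Nor could adding stiffness to the regression, because each composition comes with just one stiffness.

I would therefore have the core measure all five blends by oscillatory rheometry, set at 37 °C, before you embed anything. Where a blend misses roughly 80 to 120 Pa, reformulate it using more concentrated stocks, adjusting collagen at each Matrigel level until it matches. Record both final concentrations.

Then embed about ten spheroids per condition per run, across several wells, on a thin preset layer of the same gel. Image at embedding and day three, and measure how far the invasion front has advanced beyond the spheroid core. Average within wells, and fit formulation as a categorical factor with run as a block, showing all three runs as your independent replicates.

Run the experiment with those stiffness-matched recipes, and report the outcome as an effect of matrix composition at about 100 Pa, since fibril structure and pore size still change along with the ligands.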